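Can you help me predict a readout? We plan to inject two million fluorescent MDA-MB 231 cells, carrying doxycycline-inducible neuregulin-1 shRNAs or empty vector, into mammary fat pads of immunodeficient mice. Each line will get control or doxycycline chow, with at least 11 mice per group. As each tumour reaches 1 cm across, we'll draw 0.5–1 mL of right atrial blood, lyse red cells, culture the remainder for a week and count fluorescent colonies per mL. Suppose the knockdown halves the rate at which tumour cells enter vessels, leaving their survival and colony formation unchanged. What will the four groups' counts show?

Your counts should track the rate of vessel entry. Right atrial blood samples cells after they leave the tumour and before the lungs filter them, so with survival and colony formation unchanged, halving entry should halve colonies per mL.

One possible distortion is that knockdown could slow growth, so those mice would be bled later. Sampling at 1 cm largely matches tumour burden, though, and circulating cells clear quickly, so extra days won't let them accumulate. Metastases would have to shed about as much as the primary to obscure the effect substantially, which is unlikely at this size.

Doxycycline itself can also inhibit metalloproteinases and mitochondrial translation. At usual chow exposures I'd expect any effect to be well short of twofold, and your empty-vector pair measures it directly.

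Expect similar counts in three groups: empty vector on control chow, empty vector on doxycycline, and shRNA on control chow. The shRNA group on doxycycline should average about half as many colonies per mL, giving roughly 1 : 1 : 1 : 0.5. Absolute numbers can't be predicted from this, and individual mice will overlap considerably. Compare the doxycycline-to-control ratio within each line, expecting about 0.5 for the shRNA and 1 for empty vector.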